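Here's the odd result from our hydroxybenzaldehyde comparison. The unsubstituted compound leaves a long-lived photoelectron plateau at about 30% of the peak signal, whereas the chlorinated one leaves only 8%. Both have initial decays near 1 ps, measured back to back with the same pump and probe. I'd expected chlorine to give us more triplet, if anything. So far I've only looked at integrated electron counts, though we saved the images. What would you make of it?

My best bet is that you're detecting the chlorinated compound's long-lived state less efficiently, so 8% needn't mean less triplet. The plateau reflects population times ionization probability, and a vibrationally hot triplet often sits near the limit of a UV probe's reach. A shift of a couple of tenths of an eV can then hide much of its band. Chlorine might also change which triplet holds the population. Ionization tends to remove the excited electron and leave the hole in place, so nπ* and ππ* triplets lead to different cation states, and one may be out of reach. The peak you normalize to can also differ, especially if it includes a spike from pulse overlap.

Next likeliest is a real change in branching. Similar 1 ps decays fix only the total rate, and chlorine can shift the nπ* and ππ* states enough to outweigh its modest heavy-atom effect, since aromatic aldehydes already have efficient routes to the triplet. If yours are ortho isomers, proton transfer also competes, and the plateau could be the excited keto tautomer.

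Third, the triplet may form and then disappear, perhaps by losing chlorine. That is more plausible with a short pump wavelength, and less so if the plateau is flat from a few picoseconds onward.

The saved images are the quickest test. Subtract the backgrounds, sum frames at about 0.2 to 0.5 ps and beyond 5 ps, invert them, and compare both compounds on a binding-energy axis. A late chlorinated band cut off at zero kinetic energy points to detection. Complete bands of similar shape but different area favour a population difference, though only in the states you can ionize, while a band that grows and then fades suggests onward loss. Also recalculate both ratios against the fitted 1 ps amplitude, excluding any spike.

If the band is clipped, repeat with a probe at least 0.5 eV higher in energy, and see whether the plateaus converge. Record ion spectra in the same session, remembering that fragments can also form after ionization. Failing that, calculate each triplet's vertical ionization energy at its own geometry, to the cation state with the same hole. If that is near or above your probe energy, use a probe that clears it or look for the triplet by transient absorption in an alkane. Until then, I'd report these as long-lived signal fractions.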